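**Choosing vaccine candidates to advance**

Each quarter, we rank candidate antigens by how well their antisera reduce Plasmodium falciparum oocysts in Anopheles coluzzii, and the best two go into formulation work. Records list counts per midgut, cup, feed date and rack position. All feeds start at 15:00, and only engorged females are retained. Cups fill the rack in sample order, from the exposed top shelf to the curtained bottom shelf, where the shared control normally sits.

1. **Establish each cup's lighting before ranking anything.** Darkness from a few hours before the meal until the next morning raises oocyst prevalence and intensity. Against a curtained control, a top-shelf serum can look protective while doing nothing. Our fixed start time and engorgement check offer no assurance, because the effect appears at the same hour with similar meals.
2. **Retest candidates that lack an equally lit control.** Where serum, shelf and lighting coincide, a model cannot separate them. Expect the bias to flatter the brighter cups.
3. **Apply one regime to all new feeds.** Use three hours of darkness beforehand, foil during the meal, and about 18 hours in an opaque container, followed by the normal 12:12 cycle. Keep all three stages, since it is unknown which matters most.
4. **Put controls and candidates on every shelf used.** Enclose them identically, and check temperature and humidity inside, so that position cannot decide the ranking. Use uniformly reared females of matching age.
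5. **Find out how much lighting matters in our colony.** The evidence rests on one laboratory, colony and strain. Over several feeds, divide each cohort and culture between dark and lit cups in one incubator, and compare meal sizes in a subsample.
6. **Fit both outcomes.** Use a binomial model for prevalence and a negative binomial model for counts, with zero inflation if needed. Serum and any varied lighting are fixed effects. Feed and cup are random, because their mosquitoes share conditions. Inspect effects within each feed.
7. **Check the controls.** Look for at least 50% prevalence and five oocysts per midgut, as weak infections give imprecise comparisons. Some feeds will fall short even with darkness.
8. **Rank on matched comparisons only.** Report 100 × (1 − treated/control) with its uncertainty and the control values. Include intensity as well as prevalence, which saturates and can conceal differences between candidates.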